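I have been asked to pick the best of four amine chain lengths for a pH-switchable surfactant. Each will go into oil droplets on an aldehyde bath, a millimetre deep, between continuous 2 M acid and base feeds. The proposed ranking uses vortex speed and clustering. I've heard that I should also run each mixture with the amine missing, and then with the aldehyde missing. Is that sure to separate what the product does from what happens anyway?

Yes, with feeds and depth unchanged, those omissions show what happens without product. In one such emulsion, the vortices remain while clustering disappears, so raw speed could mislead my ranking. I can't presume that outcome for every chain, and the product may still alter speed. For each amine I'll score pattern, speed and clustering separately in all three mixtures. A drop in only one omission implicates that precursor. The controls won't identify the force behind any leftover circulation, but I don't need that. I'll rank chains on effects that clearly fall in both omissions.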